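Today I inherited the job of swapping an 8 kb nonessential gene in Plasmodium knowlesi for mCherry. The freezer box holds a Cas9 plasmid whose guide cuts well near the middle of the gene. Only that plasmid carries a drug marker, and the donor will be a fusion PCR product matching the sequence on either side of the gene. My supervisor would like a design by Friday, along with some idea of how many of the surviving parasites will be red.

Most people would begin by cloning a guide for each end, expecting almost no editing 4 kb from a break. That expectation comes from other organisms. Plasmodium lacks canonical end joining, so a cut parasite generally uses the donor or dies, which probably explains why even infrequent repair supplies a good share of the survivors.

My effort is better spent on arm length. I will keep our guide and make each arm at least 800 bp. I can then hope for around half to be red, while 400 bp arms could leave me several times fewer. I will fuse the arms to the cassette one at a time with nested primers, staying under about 6 kb.

After two to three weeks of recovery, I will count red parasites against a DNA stain. That count matters, because my forecast has thin support and this locus may differ. If it is near half, ten clones will be plenty. Wild type tends to linger, so each clone must show both junctions and no internal gene product.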